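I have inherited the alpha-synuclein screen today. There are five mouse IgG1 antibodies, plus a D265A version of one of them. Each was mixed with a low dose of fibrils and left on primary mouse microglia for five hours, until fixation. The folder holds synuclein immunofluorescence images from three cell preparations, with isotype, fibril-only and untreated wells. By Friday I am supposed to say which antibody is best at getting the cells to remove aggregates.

Five hours with fibrils always present means the cells were digesting while they ate. My images show only the balance. With low-dose tau, a working IgG1 can cut staining to around half of control, while loss of Fcγ receptor binding can double it, apparently because complexes keep entering but are poorly degraded. If synuclein behaves similarly, sorting by brightness would put the D265A antibody first.

I will measure above-background spot area per viable cell, divide by the isotype value from the same preparation to get R, and provisionally rank by 1 − R.

I cannot assume that tau's direction carries over, so I will examine the D265A pair first. A parent below control with a rebound in the mutant would support Fc-dependent clearance. Since their variable domains match, it would also argue against the parent simply hiding the detection epitope. Without that pattern, I should withhold the ranking.

Next I will titrate bafilomycin A1 from an hour before exposure, with and without antibody. Restored staining would implicate lysosomes, although it would not isolate the antibody's contribution, because basal degradation is inhibited too.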